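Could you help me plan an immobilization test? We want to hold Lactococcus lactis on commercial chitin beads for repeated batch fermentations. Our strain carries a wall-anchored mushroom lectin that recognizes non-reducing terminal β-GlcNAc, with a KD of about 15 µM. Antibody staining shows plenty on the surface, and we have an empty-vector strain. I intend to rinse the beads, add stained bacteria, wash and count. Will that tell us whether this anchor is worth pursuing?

It could make you discard a working anchor. Your lectin has only one site per chitin chain, and that tip may be buried. A micromolar binder holds a cell through several simultaneous contacts, so abundant display cannot compensate for scarce tips. Create more by partially digesting the beads with chitinase.

1. Rinse the beads and keep a portion untreated.
2. Treat the remainder with an endo- and exochitinase mixture. As an unvalidated first attempt, use 0.1–1 mg/mL at pH 6 and 25 °C for 15, 60 and 240 minutes.
3. Wash well, since the liberated sugars compete for the lectin.
4. Incubate each strain briefly with treated and untreated beads, wash identically, and count attached and free bacteria in about ten fields.
5. Adopt the gentlest digestion that distinguishes the strains without damaging the beads.

Heavy coating confined to the lectin strain on treated beads would support your anchor, especially if free GlcNAc blocks it. This advice rests on limited experience with yeast in short assays, so check retention over a full fermentation separately.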